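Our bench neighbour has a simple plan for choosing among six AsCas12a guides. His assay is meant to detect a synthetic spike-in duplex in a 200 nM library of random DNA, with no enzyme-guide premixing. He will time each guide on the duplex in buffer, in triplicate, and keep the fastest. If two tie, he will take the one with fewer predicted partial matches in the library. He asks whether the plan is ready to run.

The replication is sound, but the wells are missing the library. Random DNA slows some AsCas12a guides severalfold more than others, and the faster of two guides in buffer can be the slower in background. His plan could discard the best guide without giving any sign of a problem. The tie-breaker does not fix this, because guides with equally frequent expected decoys are still slowed by very different amounts.

A better use of the sequences is to look at the seed, the first eight spacer bases. Purine-rich seeds are generally slowed less than pyrimidine-rich ones, and low GC content seems helpful. He should shortlist on those features, avoiding strongly folded spacers.

He should then run each shortlisted guide in triplicate with and without 200 nM library, including no-target controls, and read every minute for 16 hours at 37°C. After control subtraction, the time to exceed half-maximal fluorescence is the half-time, and its ratio with and without library is the slowdown. He should keep the guide with the shortest half-time in the library.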